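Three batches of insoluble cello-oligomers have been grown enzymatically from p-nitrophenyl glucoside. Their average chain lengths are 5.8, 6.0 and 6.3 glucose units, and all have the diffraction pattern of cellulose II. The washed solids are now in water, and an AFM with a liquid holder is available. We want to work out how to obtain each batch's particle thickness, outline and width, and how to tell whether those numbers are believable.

Most people would try graphite, hoping it binds the aromatic label, and trust the image if the height fits. But consider where each number originates.

Chains stand roughly upright, so thickness ≈ 0.5 nm × chain length, plus a little for the label. Width does not enter this relation. It depends on how chains assemble sideways, what the surface retains or rearranges, and how well the tip follows. Height therefore cannot validate an outline. Indeed, graphite gives soft, badly tracked circles and mica gives rigid sheets, both roughly 4 nm thick.

It follows that every batch belongs on freshly cleaved mica. Spread 60 µL at 4 mg/mL over 1 cm², air-dry for 16 hours, rinse with water, and clear droplets with carbon dioxide. Inside a hardened hydrophobic border, add 220 µL of 50 mM sodium acetate, pH 5.0. Tap gently with a soft, sharp probe and profile isolated sheets.

Evidence is sparse, so verify outlines by retrace and rescanning. The dimensions describe mica-bound, dried and rehydrated particles, which may differ from suspended ones.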